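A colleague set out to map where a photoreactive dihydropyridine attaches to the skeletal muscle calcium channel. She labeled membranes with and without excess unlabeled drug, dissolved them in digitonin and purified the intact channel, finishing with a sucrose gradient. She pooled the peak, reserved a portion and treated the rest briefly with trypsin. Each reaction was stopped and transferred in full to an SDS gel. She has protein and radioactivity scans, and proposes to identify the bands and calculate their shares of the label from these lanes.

Her proposal is sound. Relying on a gradient peak causes trouble when the protein is cut before centrifugation, since detergent may then release labeled domains that remain higher in the tube. Her channel went through the gradient intact. Cleavage came afterward, and all of the products went onto the gel, so there is no reason to search the upper fractions for them. She should proceed as follows.

1. Identify the bands by N-terminal sequencing or mass spectrometry. Include the prominent unlabeled ones, which help to set boundaries, and establish which subunit each comes from.

2. Measure radioactivity and stain for each band, subtracting local background and staying within the linear range of both detectors.

3. Calculate the label-to-stain ratio without competitor and subtract the corresponding ratio with competitor. This gives specific labeling per unit protein mass.

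4. Calculate shares separately. After matching the lanes for protein input, subtract each band's radioactivity with competitor from its radioactivity without competitor. Divide by the sum of these differences over all channel fragments. A scarce fragment can be intensely labeled yet contribute little to the total.

5. Compare that sum with the competable label in an equivalent amount of the reserved, undigested channel. Very small peptides can run off a gel, so she should state the recovery alongside the shares.

6. Draw labeled and unlabeled fragments on one map, keeping longer intermediates together with their cleavage products. An unlabeled fragment that overlaps a labeled one narrows the candidate region, although ends inferred from apparent size remain uncertain.

The finished map will show where the drug became attached. Because attachment also depends on crosslinking efficiency, it will not give affinity or the number of sites, and regions far apart in the chain may belong to a single pocket.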